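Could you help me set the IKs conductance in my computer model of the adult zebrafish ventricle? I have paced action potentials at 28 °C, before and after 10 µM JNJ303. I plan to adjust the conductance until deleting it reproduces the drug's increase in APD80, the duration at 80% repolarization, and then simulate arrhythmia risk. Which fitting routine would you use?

Hold off on fitting, because that target would probably inflate your conductance. JNJ303 hardly inhibits zebrafish Kv7.1/KCNE1 at 10 µM, so the prolongation likely comes from elsewhere. First subtract APD25 from APD80 in each heart and compare the change with time-matched controls. Then add the drug on top of 10 µM E4031, once 30 minutes of IKr block has given a stable baseline. Losing IKs should stretch late repolarization and matter more without IKr. Expect neither from JNJ303. Fit instead to a blocker that passes both tests and inhibits the zebrafish channel, starting with chromanol 293B.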